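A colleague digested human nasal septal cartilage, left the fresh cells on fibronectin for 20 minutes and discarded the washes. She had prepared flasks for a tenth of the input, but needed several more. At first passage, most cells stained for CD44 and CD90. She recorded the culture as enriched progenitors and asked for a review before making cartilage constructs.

The extra flasks were predictable, because about half of fresh septal cells can attach, far more than articular rates or progenitor markers suggest. Her staining does not establish enrichment. Cultured unattached and unsorted cells stain and grow similarly, and attachment has shown no matrix advantage over the unsorted digest. She should repeat the preparation, budgeting for 55% attachment and keeping both controls. Findings conflict on collagen expression and the multipotency of unattached cells, so she should compare matrix, collagens I and II, and differentiation in all three. Laboratories report mixed results, which makes checking several donors worthwhile.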